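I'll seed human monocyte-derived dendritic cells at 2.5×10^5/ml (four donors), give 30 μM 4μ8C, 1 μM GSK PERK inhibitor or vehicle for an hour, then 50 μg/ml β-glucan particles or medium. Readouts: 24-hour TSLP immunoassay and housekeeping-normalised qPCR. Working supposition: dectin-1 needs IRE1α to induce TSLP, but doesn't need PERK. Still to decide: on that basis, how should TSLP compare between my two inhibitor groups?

A misleading result with clean controls would most plausibly arise at the inhibitor step. Medium wells could be negative, vehicle wells strongly induced and housekeeping ratios tidy, yet TSLP could fall because the cells were generally impaired. Normalisation can conceal a global fall in transcription, and stable housekeeping transcripts say little about the capacity for activation.

To change the comparison, however, the PERK inhibitor would have to impair the cells enough to mimic the loss of a required pathway. Both concentrations are within ordinary cell-culture ranges, and neither compound is a general transcription inhibitor, so that degree of suppression over 24 hours is unlikely. Viability, raw housekeeping Ct values and another induced output, such as IL-8, would help confirm this.

A narrower off-target effect would also escape the planned controls. The common GSK PERK inhibitors can inhibit RIPK1, and 4μ8C is a reactive aldehyde with some antioxidant activity. Dectin-1 signals mainly through Syk and CARD9, though, and nothing given suggests that these side activities would dominate. They limit how firmly inhibitors alone can assign a mechanism, without altering the prediction. Loss of XBP1 splicing, measured in the same cDNA, would confirm that 4μ8C reached its target.

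On the working supposition, glucan-stimulated cells given 4μ8C should show clearly less TSLP protein and mRNA than those given the PERK inhibitor. Within each donor, the PERK inhibitor group should stay near stimulated vehicle, while the 4μ8C group should fall towards the unstimulated baseline.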